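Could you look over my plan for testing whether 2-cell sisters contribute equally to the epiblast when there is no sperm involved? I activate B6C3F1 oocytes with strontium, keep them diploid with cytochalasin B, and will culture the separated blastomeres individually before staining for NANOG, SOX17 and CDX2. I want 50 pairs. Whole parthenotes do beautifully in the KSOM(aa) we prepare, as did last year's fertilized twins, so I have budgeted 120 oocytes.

Your 120 could fall far short. Parthenote halves can largely fail in homemade KSOM(aa) despite good growth of both your reference groups. This is a single-laboratory observation with no known cause, so test it before committing.

1. Start with SAGE 1-Step. Compare it with another single-step human IVF medium and your KSOM(aa), using roughly 25 split parthenotes apiece from shared activations, plus intact controls.
2. Split within five hours of cleavage. Use 75 µL per blastomere in round-bottomed 96-well plates, undisturbed and oil-free for 72 hours at 37°C under 6% CO₂ in air.
3. Tally pairs with two, one or no blastocysts, and choose the medium by its two-blastocyst fraction.
4. Multiply that fraction's lower confidence bound by your diploid 2-cell rate, pair survival after splitting and pair recovery through imaging. Divide 50 by the product to get your oocyte number.
5. For each lineage, divide the higher sister's count by the lower. Expect around two for epiblast and near one for trophectoderm, even in good culture. Compare with binomial partitioning, and list zeros separately.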